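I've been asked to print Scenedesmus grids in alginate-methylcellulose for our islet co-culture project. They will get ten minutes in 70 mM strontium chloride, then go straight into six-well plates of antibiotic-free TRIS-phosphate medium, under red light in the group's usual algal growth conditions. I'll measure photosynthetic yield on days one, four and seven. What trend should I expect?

Anyone bringing algae into an islet lab worries about penicillin/streptomycin, but these wells will contain no antibiotics.

What catches my eye is the immediate move from a setting bath into culture. Freshly processed cells can look healthy and still die days later when their next stop is a medium meant for another organism. Printed Scenedesmus can do this on going from strontium into RPMI-based medium. For unknown reasons, five minutes in its own medium beforehand prevents that, though a short rinse does little.

That hazard requires a move into mammalian-type medium, and my grids never make one. Whatever the project is called, the wells hold TRIS-phosphate, the very liquid I would soak them in. Their first five minutes will be spent there anyway.

I therefore expect the grids to green and to be photosynthesising well by the end of the week. I'll remove the bath, add the medium and incubate as written, with no separate soak.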